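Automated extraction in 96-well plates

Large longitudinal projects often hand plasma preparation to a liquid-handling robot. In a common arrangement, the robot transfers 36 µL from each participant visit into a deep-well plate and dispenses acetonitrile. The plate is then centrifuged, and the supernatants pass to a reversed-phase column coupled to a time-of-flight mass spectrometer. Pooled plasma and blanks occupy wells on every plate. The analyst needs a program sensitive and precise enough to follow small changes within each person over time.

The program should include an acid dispense ahead of the solvent dispense. Precise pipetting cannot prevent losses that occur during precipitation, and direct acetonitrile addition is thought to trap hydrophobic metabolites on their carrier proteins. Making the plasma 1% (v/v) in formic acid beforehand tends to raise signal in both polarities and tighten replicates, chiefly in positive mode.

The required addition equals plasma volume divided by one less than the stock percentage. Each 36 µL therefore receives 4 µL of 10% aqueous formic acid, as do control and blank wells. Shake, keep the plate cold, and schedule an equal, short interval for all wells before adding 160 µL of cold acetonitrile. Mix, chill and centrifuge within the plate's rating.

Shortcuts have costs. Less acid gives an inadequate effect, and acid in the collection plate restores nothing. Premixing acid with acetonitrile works, with slightly poorer reproducibility.

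Because support for the procedure is narrow, compare at least five pooled wells with and without acid, checking intensity, coefficients of variation and important analytes. Then fix one program for the entire project.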